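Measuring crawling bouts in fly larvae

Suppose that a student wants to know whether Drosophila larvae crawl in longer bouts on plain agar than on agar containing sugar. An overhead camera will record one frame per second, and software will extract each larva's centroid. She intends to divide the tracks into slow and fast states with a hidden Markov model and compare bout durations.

A hasty fit could mistake fragments of one bout for separate bouts. In C. elegans tracks, bench experience is that Gaussian emissions give seconds-long states. That is not established for larvae, so check. Fit Gaussian and Student's t emissions (three degrees of freedom) with identical features, pooled covariance and fixed switching penalty, then watch video at the switches. If brief states are real behaviors, adjust the penalty or add states. Otherwise, if both fits fragment, inspect the tracking. If neither does, keep Gaussians. If only Gaussians fragment, try t first.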